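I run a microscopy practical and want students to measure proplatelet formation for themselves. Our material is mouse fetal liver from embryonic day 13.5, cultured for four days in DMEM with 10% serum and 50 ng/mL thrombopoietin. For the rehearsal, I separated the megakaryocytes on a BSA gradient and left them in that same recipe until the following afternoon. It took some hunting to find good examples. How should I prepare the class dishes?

Give the class cells that have spent their final day without serum. The growth recipe supports the cycling that builds a polyploid cell, but proplatelets emerge almost solely in G1. Starving mature cells apparently parks them there, so more should be extending when students arrive.

Leave the first four days unchanged. On the day before class, collect the gradient fraction, rinse it gently in serum-free DMEM, and plate it right away in more of that medium, warmed. You need no hirudin. Even marrow cells, which normally depend on it, respond to this switch without it.

Record an hourly series for 24 hours, and have students work out 100 × megakaryocytes with beaded proplatelets / all megakaryocytes. Provide a serum dish as well, because starved cells make smaller tips and more of them.

Experience elsewhere is mixed, so rehearse with at least three separate preparations divided between the two media, keeping thrombopoietin equal. Count the living cells and the proplatelet-bearing cells to make sure that any gain is more than a loss of round ones.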